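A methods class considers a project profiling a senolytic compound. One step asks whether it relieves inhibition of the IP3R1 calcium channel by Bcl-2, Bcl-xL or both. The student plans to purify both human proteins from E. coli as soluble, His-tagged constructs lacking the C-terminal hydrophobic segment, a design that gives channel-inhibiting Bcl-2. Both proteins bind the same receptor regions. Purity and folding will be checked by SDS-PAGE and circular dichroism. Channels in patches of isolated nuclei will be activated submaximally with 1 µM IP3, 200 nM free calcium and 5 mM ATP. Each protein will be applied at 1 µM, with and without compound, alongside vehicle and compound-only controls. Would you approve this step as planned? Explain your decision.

Let's start with what comes out of the bacteria. Each protein keeps its folded core and the groove that a typical senolytic would occupy, but loses its membrane anchor. The gel and circular dichroism could show that both are clean and helical without telling us whether either inhibits anything.

Next they have to reach the channel. In an on-nucleus patch the cytosolic face looks into the pipette, so protein goes there with the IP3, which is routine. Could the activation conditions hide inhibition? That seems unlikely, since submaximal IP3 with supportive calcium and ATP leaves room for activity to fall. Could the compound affect gating itself? It might, but the compound-only control would show that.

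Now the protein meets the receptor, with no tail to concentrate it at the membrane or contact the channel there. We're told Bcl-2 still inhibits in this form. For Bcl-xL, we're only told that it binds the same regions, and binding needn't change gating. From my knowledge of these proteins, Bcl-xL's tail also influences its dimerization, and Bcl-xL can sensitize IP3 receptors under some conditions. So the same truncation may not leave the two equally active at 1 µM. I can't say it will fail, but the risk is real.

Suppose it does fail. Vehicle, Bcl-xL and Bcl-xL plus compound would all look alike, while Bcl-2 showed inhibition and rescue. A hurried reader would call the compound Bcl-2-selective. A careful one would see that there was no inhibition to relieve, but only after weeks of patching had left half the question unanswered.

Would keeping the tail be practical? Full-length Bcl-xL is, as far as I know, considerably easier to recover from bacteria than full-length Bcl-2, so matching the constructs is a weak reason to remove it.

I'm fairly confident this needs revising before approval. Keep truncated Bcl-2, make Bcl-xL full length, and establish that it lowers open probability against its own storage buffer before starting the compound comparison.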